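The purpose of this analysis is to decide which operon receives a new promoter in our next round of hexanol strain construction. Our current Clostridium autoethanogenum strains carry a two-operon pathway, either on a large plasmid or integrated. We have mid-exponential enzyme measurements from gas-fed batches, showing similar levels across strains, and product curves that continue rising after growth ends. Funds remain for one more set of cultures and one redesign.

The customary choice would be the operon with the lowest mid-exponential abundance. However, that sample can precede the differences that matter. Plasmid expression can fade under selection while an integrated copy holds or rises, so we could rebuild the wrong operon or overlook a problem with the plasmid itself.

Before choosing, we will regrow the strains in triplicate with matched antibiotic exposure and pH regime. We will harvest in early exponential phase and on entry to stationary phase, with gas still available. If funds allow only one harvest, we will keep the later one.

Enzymes will be quantified against peptide standards in nanograms per microgram of soluble protein and summed by operon. Retention will be late abundance divided by early abundance. An operon that is weak at both times is a candidate for a new promoter. Retention clearly below one in a plasmid strain will first prompt tests for plasmid loss and deletions.

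The link between late abundance and output is correlative, so final titers will decide whether the redesign is kept.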